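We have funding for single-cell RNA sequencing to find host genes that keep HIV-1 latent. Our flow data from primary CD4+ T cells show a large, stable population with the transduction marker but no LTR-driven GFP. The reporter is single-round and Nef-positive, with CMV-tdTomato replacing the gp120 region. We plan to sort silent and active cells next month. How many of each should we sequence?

Your CMV cassette sits between the tat/rev coding exons, where it can deplete Tat and Rev, so you might sequence cells silenced by the vector itself. Reports are mixed, so check before choosing cell numbers. Transfect reporter and parent, compare spliced tat/rev normalized to gag by RT-qPCR, and test your silent cells with PMA/ionomycin. If RNA and response are both low, move the cassette downstream of the second exons, sacrificing Nef and keeping env deleted. Then sort from cultures matched for total infection, because higher inocula shrink the latent fraction.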